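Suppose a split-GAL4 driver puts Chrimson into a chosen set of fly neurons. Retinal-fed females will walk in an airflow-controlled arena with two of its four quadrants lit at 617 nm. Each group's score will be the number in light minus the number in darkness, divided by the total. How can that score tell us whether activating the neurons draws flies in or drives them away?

Assume, as a simplification, that two contributions add: score = baseline + neuronal effect.

Reading the score directly requires a zero baseline. Here, however, empty split-GAL4 controls seek red light, although empty GAL4 controls do not. Assuming also that the line shares the empty split-GAL4 baseline gives:

Neuronal effect = mean line score − mean empty split-GAL4 score.

A line scoring zero thus yields a negative estimate, which may reflect avoidance, or merely a stock lacking that bias. Run empty split-GAL4 with the same effector, interleaved in the same arena, and choose candidates by this difference.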